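A few degrees of warming can silence a sensor built on an aptamer, a DNA strand that changes shape on catching its target. Binding continues, but the strand probably starts from a different shape. Screening at one temperature can therefore reject a working aptamer.

In mapping accessible DNA, the enzymatic tagging temperature that suits unfixed nuclei shortchanges chemically fixed ones. A hotter reaction improves their signal at gene starts while weakening that of unfixed nuclei, possibly because fixation protects against heat.

Both penalise material for needing different conditions.

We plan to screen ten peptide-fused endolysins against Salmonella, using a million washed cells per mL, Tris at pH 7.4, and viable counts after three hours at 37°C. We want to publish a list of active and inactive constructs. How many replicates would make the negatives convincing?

Every replicate would repeat one setting, and repetition cannot remove a bias against candidates that work best elsewhere.

| Candidates | Shared setting | Possible misreading |
|---|---|---|
| Aptamers | Temperature | Useless strand |
| Nuclear preparations | Temperature | Poor sample |
| Fusions | Buffer, pH, time | Inactive enzyme |

For unknown reasons, a fusion can leave counts unchanged in salt-free Tris at pH 7.4, yet kill in HEPES at that pH or in Tris at 8.0. First cross both buffers, at 20 mM, with both pH values. Sample at 0, 1, 3, 6 and 12 hours alongside matched controls. Then confirm any killing in three independent cultures, and report negatives with the conditions tested.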